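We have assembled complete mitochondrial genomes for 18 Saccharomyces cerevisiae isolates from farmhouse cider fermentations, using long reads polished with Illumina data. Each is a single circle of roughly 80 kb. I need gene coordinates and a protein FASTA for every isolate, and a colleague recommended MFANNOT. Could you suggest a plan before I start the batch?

Use one genetic code to locate your genes and another to translate them.

First, run MFANNOT with `-g 4`, the mold mitochondrial code. The yeast setting, table 3, looks right, but it lets the program start genes at AUA, which is abundant in AT-rich flanks and is not an established initiator in yeast mitochondria. Many genes would begin too far upstream while still appearing intact. Table 4 has the same stop codons, so it introduces no premature stops.

Next, extract and join each gene's exons from those coordinates and translate them yourself with table 3. Discard MFANNOT's protein file, because it will have leucine where your yeast reads CUN as threonine, and isoleucine where it reads AUA as methionine. Set the translation table to 3 in your exported records as well.

Finally, confirm that every core gene opens with AUG, and compare protein lengths and N-termini with the curated S288C reference. Inspect intron boundaries, truncations and readthroughs by hand, since changing tables does not repair those.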